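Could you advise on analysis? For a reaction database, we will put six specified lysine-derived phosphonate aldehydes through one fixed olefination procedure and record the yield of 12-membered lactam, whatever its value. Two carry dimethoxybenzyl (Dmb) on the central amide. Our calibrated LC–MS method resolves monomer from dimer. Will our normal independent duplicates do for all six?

Dimer could inflate the yields, but your method separates it. Two substrates do carry bulk beside the reacting carbon, which can stall a closure however well the chain folds. Central Dmb may leave you no lactam, probably by crowding the aldehyde. Someone who needed product would install it on the lysine ε-nitrogen before phosphonoacetylation.

That effect misleads only if you take a failure to mean that the ring can't be made. You are asking what each specified compound yields under fixed conditions, so a zero is a correct entry. Run your normal duplicates on all six, and report the yields as measured.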